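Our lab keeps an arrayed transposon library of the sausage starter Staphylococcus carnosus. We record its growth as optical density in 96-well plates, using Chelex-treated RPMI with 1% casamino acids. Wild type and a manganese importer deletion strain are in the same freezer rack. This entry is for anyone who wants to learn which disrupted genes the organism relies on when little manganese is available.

1. **Add only 1 mM MgCl₂ and 100 µM CaCl₂.** Skip the usual iron and zinc. Even 1 µM iron can make a sensitive mutant look normal.
2. **Preculture overnight in this base and dilute 1:100.** Richer starters carry metals over.
3. **Pilot with a known sensitive mutant if possible.** Wild type alone cannot reveal masking. If wild type barely grows, use the smallest supplement that permits growth and confirm that the mutant's defect survives.
4. **Run the base, separate 1 µM additions of manganese, iron and zinc, and all three together.** Iron masking is documented for just one gene in another species, and these wells test it here. When plates are scarce, start with base and base plus manganese.
5. **Calculate R = mutant OD / wild-type OD, blank-corrected and before the plateau.** Pick strains below one that manganese brings closer to one. Retain those that iron rescues too, because they may be real hits.
6. **Move each hit into the importer deletion and compare with that parent.** A worsened defect points to manganese, which a base missing three metals cannot establish.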